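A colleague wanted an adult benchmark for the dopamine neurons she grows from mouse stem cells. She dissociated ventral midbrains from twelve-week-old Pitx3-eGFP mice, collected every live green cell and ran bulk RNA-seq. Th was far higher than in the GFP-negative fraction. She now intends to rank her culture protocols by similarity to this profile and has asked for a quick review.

The ranking should wait, because this benchmark could reward cultures for making the wrong neurons. Pitx3 also labels cells low in dopamine transporter (Dat, or Slc6a3), about half of them non-dopaminergic. Adult isolation can raise Dat-low cells from roughly a tenth of labelled cells to over half, so a quarter of her pool might lack dopamine machinery. Th enrichment would still look excellent.

She should repeat the sort, requiring both GFP and a Dat-Cre-driven red reporter, and state that this omits Th-positive, Dat-low subtypes. She should then score TH and Slc6a3 cell by cell in a sorted aliquot and in age-matched sections that include the midline. For each group, with sorted fraction s and tissue fraction t, relative recovery is [s/(1−s)]/[t/(1−t)]. Evidence on the size of the skew is limited, so her own counts must decide.

Without the second reporter, she can sequence single cells, keep clusters co-expressing Th, Slc18a2 and Slc6a3, and weight them by tissue abundance. Her existing libraries should be labelled "Pitx3-expressing neurons".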